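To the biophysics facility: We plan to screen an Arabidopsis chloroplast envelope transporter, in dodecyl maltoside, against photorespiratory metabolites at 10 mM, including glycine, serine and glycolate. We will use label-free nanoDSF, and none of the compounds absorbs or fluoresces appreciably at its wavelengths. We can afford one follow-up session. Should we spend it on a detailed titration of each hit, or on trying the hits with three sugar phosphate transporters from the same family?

Reply: Optical interference is the usual concern with a metabolite screen, but your compounds are effectively invisible to the instrument.

What your first session leaves open is whether a response belongs to this protein in particular. Additives that stabilize proteins indiscriminately can do so more strongly as their concentration rises, just as ligands do. A smooth glycine titration could thus use up your session and persuade you that you had found a photorespiratory transporter, while fitting either explanation.

We recommend the three relatives. With mitochondrial carriers in detergent, as little as 10 mM glycine or alanine can lift the melting temperature by roughly 0.5–1°C without being a substrate. The reason isn't known, and we can't say whether your family behaves likewise. However, neither clean repeats nor a matching serine hit would settle it.

Please send all four proteins in the same buffer, detergent and lipid, with independent preparations for estimating error. We will test each hit at 10 and 50 mM and subtract each protein's compound-free melting temperature. Treat shared shifts as probably nonspecific, and reserve your transport assays for compounds that single out the target.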